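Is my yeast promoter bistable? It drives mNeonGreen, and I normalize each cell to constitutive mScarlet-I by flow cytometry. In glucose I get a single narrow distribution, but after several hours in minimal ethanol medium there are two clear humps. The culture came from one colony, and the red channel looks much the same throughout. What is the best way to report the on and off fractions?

Humps like these can arise when losing glucose leaves some cells strongly acidic and others nearly normal. The acidic ones lose mNeonGreen fluorescence but retain mScarlet-I, even though the commonly listed pKa values are close. Your "off" cells may therefore be expressing just as much as the rest.

Before counting fractions, have your promoter drive mScarlet-I instead, remove the red reference, and revalidate the construct. Plot red height / forward-scatter height for single, unbudded cells. Consider bistability only if that splits while a constitutive red control, shifted identically, does not.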